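**A green dot in a young microspore need not be GFP**

In Arabidopsis, male meiocytes, tetrad spores and newly released microspores typically show one bright green dot each, even without a transgene. The dot is the plant's own fluorescence, from an unknown structure. If you take it for GFP, you can report expression or localization that is not there. Any experiment that scores green foci in these cells is at risk, including chromosome counting with the centromere marker CENH3-GFP. One dot per cell, where you expected several or none, should alert you.

The dot disappears at the mid-uninucleate stage, for an unknown reason. CENH3-GFP driven by the WOX2 promoter becomes visible only at the late uninucleate stage, so a younger haploid spore can show one dot despite having five chromosomes. Counting gets harder again once spores have two or three nuclei, possibly because the generative and sperm nuclei are more condensed.

Results differ between labs, so check this on your own microscope. Image nontransgenic and diploid reporter plants with identical settings, from tetrads to binucleate spores, adding meiocytes if you study them. For counting, look for a stage where the control has no dot, most reporter nuclei show the haploid number, and none show more.

To count chromosomes in Arabidopsis spores, use the WOX2 promoter rather than 35S, which gives no signal in them, or LAT52, which gives diffuse fluorescence in pollen. Counting late uninucleate microspores is a workable method, though not known to be the most accurate. Take whole-nucleus z-stacks, score three replicates of at least 100 spores, and compare the distribution with a diploid control.

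Even at this stage, counts run low. About one in seven spores from normal diploids shows fewer than five dots, probably because centromeres overlap or the reporter has not fully loaded. A missing dot therefore does not establish chromosome loss. Meiosis II spreads and scoring tetrads for micronuclei are workable ways to confirm a suspected loss.

With that downward bias, the counts approximate the chromosome distributions of microspores from triploids and tetraploids too. The background dot is not seen in pre-meiotic cells or other flower tissues, although autofluorescence from surrounding tissue hampers counting in older embryo sacs. The dot occurs in several accessions, but the counting window described here is for Columbia-0. Repeat the check when you change the accession, species, growth conditions or reporter.

If a stage passes the check, count there, trying late uninucleate spores first. If none does, change the imaging settings or use chromosome spreads.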